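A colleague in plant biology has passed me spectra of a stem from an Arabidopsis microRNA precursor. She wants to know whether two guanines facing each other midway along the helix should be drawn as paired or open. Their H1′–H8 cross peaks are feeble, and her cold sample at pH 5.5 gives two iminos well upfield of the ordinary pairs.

I can't call this open, since carbonyl-bonded iminos also appear upfield. My first hypothesis is a Hoogsteen pair flipping between syn–anti and anti–syn, with one bonded imino and one exposed. Flipping would broaden the syn NOE into apparent weakness.

I'll order the stem with N1-methylguanosine at one of those positions to fix the orientation, then measure C8 shifts. Syn should lie around 4 ppm downfield of helical anti guanines. This approach has little precedent, so I'll trust it only if methylation removes the exposed imino and leaves the others nearly unchanged.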